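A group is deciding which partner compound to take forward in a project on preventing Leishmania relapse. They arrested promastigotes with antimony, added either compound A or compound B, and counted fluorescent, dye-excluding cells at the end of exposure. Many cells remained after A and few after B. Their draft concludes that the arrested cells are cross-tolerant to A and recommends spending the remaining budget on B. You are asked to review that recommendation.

Most people would first pick the compound that leaves fewer viable-looking cells.

**Question 1. Why might that be the wrong choice?**

The counts reflect intact membranes and retained protein. Cells left by A may be unable to divide again, while a handful left by B may restore the population. Neither cross-tolerance to A nor the superiority of B has been established.

**Question 2. What should decide the spending?**

The group should compare how often cultures regrow. For each line, dose and schedule, they should wash independent cultures, including antimony-only controls, and inspect them weekly until a fixed deadline. Controls must regrow, and positives must survive passage. They should then calculate the fraction regrown, with a binomial interval, and favor the compound with convincingly lower recovery. Staining may agree, but that depends on the drug.

**Question 3. If no cultures regrow, can they claim to prevent relapse?**

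They cannot. With no recoveries among n cultures, the one-sided 95% upper limit is 1 − 0.05^(1/n), about 26% for ten. They should state the day, keep watching for late growth, and test intracellular amastigotes separately.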